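A test tuned to a strong responder can leave a weaker one at background, so that "less" is read as "none".

Antibody staining that reveals the protein LRRK2 in human immune cells can leave normal mouse cells looking like cells without the gene. The mouse cells do make it, but probably too little to register.

Similarly, the dye calcofluor inhibits yeast according to the chitin in their walls. On rich medium, a moderate dose catches strong restoration of chitin but can miss partial restoration. Both assays have a threshold that a real response can fail to cross.

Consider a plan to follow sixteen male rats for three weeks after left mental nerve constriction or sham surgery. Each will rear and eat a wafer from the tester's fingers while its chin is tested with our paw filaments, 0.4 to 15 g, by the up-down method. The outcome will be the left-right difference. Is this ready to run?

It is not. The paw corresponds to the human cells or strongly restored yeast, and the feeding rat's chin to the weak responder. Its thresholds average about 16–32 g, so many readings would be cut off and real changes lost. Mouse staining and yeast plates are rescued by boosting the response, whereas here the stimulus itself can be increased.

1. Train continuous hand feeding for about 12 days.
2. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, starting at 8 g.
3. Confirm that three baselines fall within range.
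4. Compare each side with its own baseline and with shams. The uninjured side's threshold can roughly double, making an unchanged injured side appear hypersensitive.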